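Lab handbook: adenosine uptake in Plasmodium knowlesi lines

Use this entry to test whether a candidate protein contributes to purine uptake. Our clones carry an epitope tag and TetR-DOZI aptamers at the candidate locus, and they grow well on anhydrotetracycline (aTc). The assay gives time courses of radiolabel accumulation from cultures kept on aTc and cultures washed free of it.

1. Include the unmodified parent, with and without aTc, at matched stages. Tagging or incomplete restoration of translation can impair a clone even while it grows well on aTc.
2. Stop any blasticidin S about four weeks beforehand, because it can suppress host-cell permeability.
3. Record initial uptake per cell, P. Setting each line's control to 100% would erase any defect shared by both arms.
4. Calculate B = P(clone, +aTc)/P(parent, +aTc) first, since this tests whether your control is normal.
5. Calculate W = P(clone, −aTc)/P(clone, +aTc). If aTc leaves the parent unaffected, B × W is the fraction of normal uptake remaining. Give confidence intervals for all three.
6. Read them together. B near one validates the two-arm comparison. Low B with W near one means both arms are impaired, so you cannot call normal protein levels unnecessary.
7. Investigate low B with independent clones, a tag-only control, aTc titration and a native-protein blot against the parent, because several causes are possible. Resolve flat results with a knockout, since residual protein may still work.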